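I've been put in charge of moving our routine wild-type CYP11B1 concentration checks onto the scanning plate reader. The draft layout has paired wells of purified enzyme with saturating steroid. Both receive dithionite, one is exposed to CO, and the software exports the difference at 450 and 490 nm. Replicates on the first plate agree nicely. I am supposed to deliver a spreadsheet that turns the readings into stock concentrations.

Agreement between wells won't reveal a bias they all share. In a plate, just as in a cuvette, dithionite will leave part of the steroid-bound CYP11B1 oxidized. That part ignores CO and vanishes when I subtract paired wells, so my spreadsheet would consistently report too little.

I'll change the CO wells to contain 5 mM Cymal-5 and no substrate, which should let all the enzyme convert. I also need full spectra against matched protein-free wells, before and after CO. My acceptance rule will be a fully developed 448 nm peak, with no ferric band at 392 nm or P420 band at 420 nm. For passing wells, stock µM will be (ΔA450 − ΔA490) × dilution / (0.091 × path in cm). I must measure that path, because detergent alters the meniscus.

Alongside them I'll run dithionite-free wells with 400 µM 11-deoxycorticosterone, using A393 × dilution / (0.096 × path in cm). This is my fallback when CO wells fail, provided the protein is pure and fully high spin, though it can include inactive heme. Before adopting the layout, I'll check one batch in a cuvette.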